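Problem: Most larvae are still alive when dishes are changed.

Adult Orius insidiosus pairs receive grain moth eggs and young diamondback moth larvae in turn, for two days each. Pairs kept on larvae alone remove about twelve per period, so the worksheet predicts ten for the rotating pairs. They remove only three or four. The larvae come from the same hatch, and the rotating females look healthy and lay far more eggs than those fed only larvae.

Likely cause: The prediction is too high. Pairs restricted to poor prey stay hungry and keep attacking. Pairs given rich food every other period seem to live largely on reserves in between, so taking a third as many larvae is unsurprising.

Remedy: Replace the small deduction with a multiplier of about 0.3. Here, 0.3 × 12 predicts 3.6 larvae per larval period. Multiply 0.3 by the share of time on larvae, one half, to put overall intake at about 15% of that in larvae-only pairs. Continue to supply a surplus.

Confirmation: The multiplier is poorly tested beyond one food combination, so calculate your own across several cycles. Give both groups the same number of larvae, balance the starting food, log predator deaths, and adjust survivor counts for losses in bug-free dishes. Alongside single-food and unfed controls, rotate some pairs between eggs and no prey. Similar performance in the two rotations means the larvae add little nourishment.

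Caution: If the larvae carry a test substance, milder effects under rotation may simply reflect lower intake.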